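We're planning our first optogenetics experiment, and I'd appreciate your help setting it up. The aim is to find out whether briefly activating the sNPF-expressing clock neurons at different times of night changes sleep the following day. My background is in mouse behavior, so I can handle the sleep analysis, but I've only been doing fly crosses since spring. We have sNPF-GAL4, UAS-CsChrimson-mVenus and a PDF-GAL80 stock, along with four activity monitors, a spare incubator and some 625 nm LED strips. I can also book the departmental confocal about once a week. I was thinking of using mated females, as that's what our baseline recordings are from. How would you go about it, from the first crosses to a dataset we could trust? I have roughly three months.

Plan on needing different drivers. Four s-LNvs and two LNds per hemisphere make sNPF, but sNPF-GAL4 can miss nearly all of them while driving strongly in Kenyon cells and many other neurons, so you could change sleep without activating the clock cells. PDF-GAL80 only subtracts the PDF cells, so these stocks alone can't establish a clock-specific effect. Order Pdf-GAL4 for the s-LNvs (it includes l-LNvs) and an LNd split-GAL4 such as MB122B now.

In weeks 1 to 3, cross CsChrimson virgins to driver males at 25°C, and cross each parent to your background strain for controls. Lines differ, so stain about ten female brains for mVenus (with anti-GFP), PDF and PER, fixed around ZT23. Find the clock cells by PDF and PER, then score mVenus within them. If Kenyon cells are bright but clock cells are rarely labeled, switch drivers, as males or a stronger UAS construct are unlikely to give enough coverage. Cross and check the new lines likewise on arrival. If you use PDF-GAL80, validate it against Pdf-GAL4, since cells that were already blank can't show repression.

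Pilot the verified drivers in weeks 4 to 6. Rear flies in darkness, then give young adults 0.4 mM all-trans-retinal for three days, keeping it in the recording food. Entrain under dim light, since white light also activates CsChrimson. Start with 15 minutes of 10 Hz, 10 ms pulses at about 0.1 mW/mm², measured at the tubes, and check for heating. Watch some flies, because broad activation can cause seizures or paralysis. Confirm that the LEDs don't trigger false counts.

Use weeks 7 to 11 for the experiment. Give each monitor one condition (ZT14, ZT18, ZT22 or no pulse), with light-tight shielding and ten flies each of the experimental genotype and both parental controls, all fed retinal. Record three baseline days, the pulse night and two recovery days. Three independent runs, rotating positions, give about 30 flies per group for one driver and leave time for a no-retinal control. Mated females are fine on 5% sucrose, 2% agar, though larvae can disturb longer runs.

Define sleep as five inactive minutes, and test the genotype by pulse-time interaction on change from baseline, with run as a block. Examine sleep lost during the pulse and activity phase too, since rebound or a clock shift could each explain a next-day change.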